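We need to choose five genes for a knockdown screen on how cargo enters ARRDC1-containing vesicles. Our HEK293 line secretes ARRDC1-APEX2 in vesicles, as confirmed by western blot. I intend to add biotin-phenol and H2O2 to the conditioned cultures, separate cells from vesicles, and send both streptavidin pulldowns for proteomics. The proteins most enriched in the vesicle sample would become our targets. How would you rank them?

Your ranking depends on the vesicles being biotinylated, and treating whole cultures may label only the cells. You could end up knocking down five bead contaminants. Vesicles dispersed in medium can remain blank despite carrying APEX2, so pellet them before labelling.

Withdraw the medium first and treat the cells separately. Clarify it at 300 × g for 10 minutes, then 2,000 × g for 20, omitting a 10,000 × g step to keep larger vesicles. Ultrafilter about tenfold and precipitate with polymer. Expose the undisturbed, intact pellet to biotin-phenol (500 µM, 30 minutes) and then H2O2 (1 mM, one minute). Use ascorbate (10 mM), Trolox (5 mM) and azide (10 mM) for quenching, washing and RIPA lysis.

Experience with this procedure is narrow, so verify by streptavidin blot that your signal exceeds a peroxide-free pellet before paying for proteomics. Then rank proteins by reproducible enrichment over an unlabelled pellet taken through the same pulldown. Your top five will be plausible co-packaged proteins, whose role in loading the knockdowns can test.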